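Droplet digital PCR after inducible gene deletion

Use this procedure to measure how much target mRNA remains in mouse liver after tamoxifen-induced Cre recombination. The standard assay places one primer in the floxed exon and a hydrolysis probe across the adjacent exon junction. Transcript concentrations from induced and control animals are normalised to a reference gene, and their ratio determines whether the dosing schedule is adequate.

Search for retrocopies and establish what the assay amplifies before reading positive droplets as failed deletion. These reinserted, spliced copies can retain the primer and probe sites. Their RNA can then be counted even after complete recombination, while no-RT wells stay clean.

1. Query the reference and alternative assemblies with the spliced mRNA for intronless matches, because one assembly may miss copies. If none matches the assay, proceed normally.

2. Align any copies with the parent and move the primers' 3' ends onto differences, keeping one primer in the floxed exon. A junction probe alone cannot discriminate.

3. Test the new assay on pure parental and copy templates, since a mismatch may not block amplification.

4. Amplify any residual signal in a tube, sequence several clones and match them to loci, because several sources may contribute. Parental sequence points to unrecombined cells, contamination or misgenotyping.

5. Calculate the induced-to-control ratio with the parent-specific assay. There is no established typical level of copy RNA to subtract.

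6. Check with primers outside the deletion, because this assay misses exon-skipped transcripts.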